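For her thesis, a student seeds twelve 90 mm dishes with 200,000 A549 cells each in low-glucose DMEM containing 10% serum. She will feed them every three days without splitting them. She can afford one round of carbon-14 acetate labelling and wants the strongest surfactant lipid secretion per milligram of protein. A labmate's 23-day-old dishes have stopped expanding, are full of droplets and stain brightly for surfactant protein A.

What would most people try first, and why does it disappoint? They would copy the mature-looking dishes. At that age, however, secretion is poor, phosphatidylglycerol synthesis has nearly vanished, and many cells are dying.

Which schedule should she follow? She should add 0.5 µCi/mL label without serum on day 5 and harvest on day 7, the approximate secretion peak.

How should she judge success? She should multiply medium lipid counts per millilitre by volume, divide by protein, and confirm viability in parallel. Droplets and bright staining also occur in failing cultures.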